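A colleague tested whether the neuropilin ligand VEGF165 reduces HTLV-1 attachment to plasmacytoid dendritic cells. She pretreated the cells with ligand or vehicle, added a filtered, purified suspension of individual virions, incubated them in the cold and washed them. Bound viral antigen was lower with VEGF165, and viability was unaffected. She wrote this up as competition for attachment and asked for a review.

Her interpretation is sound. A soluble competitor can fail when virus is embedded in an intact matrix, whether on infected cells or isolated as biofilm, and a multivalent one such as heparin may even encourage adhesion there. She added purified individual virions, however, so there was no matrix to shield them or be bridged. She should subtract the no-virus background, divide treated by vehicle signal within each donor, and report one minus that ratio as fractional inhibition. The conclusion can go forward as a statement about free-virion binding.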